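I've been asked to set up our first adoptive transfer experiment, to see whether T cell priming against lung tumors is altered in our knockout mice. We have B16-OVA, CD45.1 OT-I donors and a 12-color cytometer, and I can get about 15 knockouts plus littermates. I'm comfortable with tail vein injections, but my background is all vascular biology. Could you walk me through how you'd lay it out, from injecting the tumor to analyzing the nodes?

I'd transfer labeled naive OT-I cells into mice with established lung tumors and read the mediastinal node three days later. Pilot it in three or four wild types to confirm tumor take and practice finding the node, which is tiny without tumor. Your knockouts must be H-2b and CD45.2, ideally fully backcrossed to B6.

- On day 0, inject 2 × 10^5 B16-OVA cells intravenously in 200 µL PBS, filtered and well suspended, since clumps cause emboli. Use six or seven sex-matched mice per genotype, saving the rest for a repeat. Add two tumor-free recipients, and one given OVA plus poly(I:C) at transfer as a positive control.
- Around day 7, isolate OT-I CD8s from spleen and nodes by negative selection. Label with 5 µM CellTrace Violet for 20 minutes at 37°C, quench with serum, wash and inject 0.5 to 1 × 10^6 per mouse. Use one pool for everyone, with female donors if any recipients are female.
- About 72 hours later, collect mediastinal nodes, an inguinal node for comparison, and lungs. Count lung nodules blind, because different tumor burdens can masquerade as altered priming.
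- Stain for viability, CD8, CD45.1, CD45.2, Vα2, CD44, CD62L, CD69 and PD-1, leaving the CellTrace channel free. Add counting beads and acquire the whole sample.
- For function, first set aside half the node for four to five hours with 1 µg/mL OVA peptide and brefeldin A, including an unstimulated well. Then fix, permeabilize and stain for IFNγ and TNF.

Gate live, single, CD8 and CD45.1 positive cells, and compare absolute numbers, division profiles and cytokines per mouse. Tumor-free recipients define the undivided peak. If only the positive control divides, check OVA expression and try transferring on day 14, though tumor may have invaded the node by then.

Even small, established lung nodules can drive division with little IFNγ in wild types, leaving little room to see a further drop in knockouts. This varies between models, so check IFNγ in your pilot, ideally also five days after transfer. Add a couple of pilot mice given OT-I cells one day after tumor injection. Treat a strong response there only as a positive control, since it probably reflects dying injected cells activating dendritic cells.

Because the OT-I cells are wild type, this tests the host environment. If you suspect a defect within T cells, cross the knockout to OT-I and cotransfer with congenically distinct controls into wild-type hosts.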